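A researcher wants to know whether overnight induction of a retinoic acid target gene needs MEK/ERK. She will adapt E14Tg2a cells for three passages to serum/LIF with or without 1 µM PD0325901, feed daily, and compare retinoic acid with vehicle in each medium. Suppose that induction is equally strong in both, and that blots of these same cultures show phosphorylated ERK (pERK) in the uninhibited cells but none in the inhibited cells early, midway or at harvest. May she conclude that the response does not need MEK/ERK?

The customary argument says that a response which survives a MEK inhibitor does not need ERK. Its weak point is that adding an inhibitor does not guarantee lasting inhibition. We can derive when the argument holds from how the measurement comes about.

First, the transcript present at harvest reflects synthesis and decay over the preceding hours. ERK activity during any part of the night could have contributed to it. Excluding a requirement for ERK therefore takes suppression over the entire interval.

Second, suppression depends on the rest of the medium. In serum-free 2i/LIF, CHIR99021 raises pERK, and the signal returns in E14Tg2a cells after about 8 hours. An overnight response there leaves the question open. The appropriate test is 1 µM PD0325901 alone in serum/LIF, where suppression lasts through 24 hours. This is her medium, and daily feeding keeps her within that span.

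Third, inhibition can shift baseline expression. Cells should thus adapt for at least two passages, and the response should be calculated separately in each medium:

Fold induction = normalized transcript with retinoic acid ÷ normalized transcript with vehicle.

Her three passages and paired vehicle controls meet this requirement, and the uninhibited cultures show how large a full response is.

Fourth, laboratories report different outcomes with these inhibitors, so suppression has to be verified in the cells at hand. That means probing pERK and total ERK on one membrane, about 2 hours after feeding and at the end of the interval, with uninhibited cells to show that the signal is detectable. If pERK returned, the first things to try would be more inhibitor or more frequent feeding, followed by another blot. In the case supposed, her own cultures lack pERK from the early sample through harvest, so no adjustment is needed.

The response is undiminished, and the pathway is suppressed for as long as the response takes to develop. She should conclude that this induction does not require MEK/ERK in her cells.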